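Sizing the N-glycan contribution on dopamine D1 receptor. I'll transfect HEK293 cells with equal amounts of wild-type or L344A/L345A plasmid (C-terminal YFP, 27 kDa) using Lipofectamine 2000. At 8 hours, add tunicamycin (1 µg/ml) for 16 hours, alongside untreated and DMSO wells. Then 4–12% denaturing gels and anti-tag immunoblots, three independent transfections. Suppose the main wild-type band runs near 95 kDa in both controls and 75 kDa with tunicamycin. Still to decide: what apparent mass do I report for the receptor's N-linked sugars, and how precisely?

The expected size of the bare fusion comes first. The D1 polypeptide is about 49 kDa and YFP adds 27 kDa, giving roughly 76 kDa. The tunicamycin band at 75 kDa fits receptor without N-glycans. Untreated and DMSO lanes agree, so the solvent is not moving the band, and the tag is present in both forms, so it cancels on subtraction.

Could receptor made in the first 8 hours spoil the estimate? Tunicamycin blocks new glycosylation and leaves existing sugars in place. However, expression is only getting started by then, and most receptor will be made during the following 16 hours. Any surviving early receptor would leave a faint band near 95 kDa without moving the 75 kDa band. Since I am measuring positions, the subtraction is unaffected.

The shift is therefore 95 − 75 = 20 kDa. This is an apparent mass, because glycans bind little SDS and slow migration out of proportion to their weight. Their chemical mass is probably smaller.

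Precision is limited by marker spacing and the breadth of the glycosylated band. Each band centre can probably be placed to within roughly 2–3 kDa, so decimals are unjustified. I will interpolate from log marker mass against migration on each blot, subtract the tunicamycin value from the DMSO value, and give the mean and standard deviation of the three shifts. The mutant gets its own subtraction, since altered trafficking could change its glycan processing.

I will report that N-linked glycosylation contributes about 20 kDa to the apparent mass of wild-type D1–YFP on SDS-PAGE, stated to roughly the nearest 5 kDa.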